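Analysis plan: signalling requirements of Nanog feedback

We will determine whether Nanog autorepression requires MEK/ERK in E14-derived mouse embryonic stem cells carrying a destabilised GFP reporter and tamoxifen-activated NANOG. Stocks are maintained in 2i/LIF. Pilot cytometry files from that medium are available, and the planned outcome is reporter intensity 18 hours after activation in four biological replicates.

The primary test will use cells adapted to serum/LIF with 1 µM PD0325901 alone. We will treat 2i only as a comparator, because its CHIR99021 lets phosphorylated ERK reappear from about 8 hours after feeding, even without induction. As evidence across laboratories is mixed, we will blot both conditions over 24 hours.

Within each medium, repression will equal 1 − (induced/uninduced), using background-subtracted medians. Given adequate induction, repression retained in 2i but lost with PD0325901 alone will indicate dependence. We will claim independence only if repression survives continuously verified suppression.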